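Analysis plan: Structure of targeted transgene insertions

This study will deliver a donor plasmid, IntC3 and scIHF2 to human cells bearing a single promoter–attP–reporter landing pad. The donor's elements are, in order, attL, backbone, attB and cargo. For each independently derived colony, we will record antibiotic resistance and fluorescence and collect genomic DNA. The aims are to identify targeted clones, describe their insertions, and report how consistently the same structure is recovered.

Our primary model will be whole-plasmid insertion through attL, which IntC3 appears to prefer over attB. Opening the donor there predicts promoter–attP–backbone–attB–cargo–attL–reporter. An analysis restricted to conventional attB junctions would misclassify such clones as untargeted.

All colonies will be tested by junction PCR for three patterns:

- Promoter–backbone with cargo–reporter will indicate attL entry.
- Promoter–cargo with backbone–reporter will indicate attB entry.
- Promoter–cargo with cargo–reporter will indicate a backbone-free insertion.

Other patterns will be reported as unresolved, and phenotype will never assign a route. Final calls will require subcloning, sequences of both junctions, internal PCR, and a copy-number Southern using a fragment that includes genomic flank.

We will report counts for each route. If all n independent, confirmed clones agree, the one-sided 95% lower bound on that route's frequency will be calculated as 0.05^(1/n). Sibling subclones will count once.

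Prior support for the preference is narrow. Our conclusions will apply to selected clones under these conditions, and any change of integrase variant, locus or cofactor will prompt retesting.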